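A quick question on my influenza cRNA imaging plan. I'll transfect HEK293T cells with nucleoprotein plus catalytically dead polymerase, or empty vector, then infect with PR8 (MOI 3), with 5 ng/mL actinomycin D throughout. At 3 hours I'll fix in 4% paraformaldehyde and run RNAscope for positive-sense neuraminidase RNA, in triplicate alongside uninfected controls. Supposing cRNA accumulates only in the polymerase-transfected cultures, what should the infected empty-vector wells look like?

As written, they should stain strongly, well above uninfected controls. Could viral mRNA get past the actinomycin D? At 5 ng/mL it will, because that dose mainly inhibits RNA polymerase I, leaving the polymerase II transcription that influenza needs for cap-snatching. Your probe detects neuraminidase mRNA as well as cRNA, so even if cRNA were confined to polymerase-transfected cultures, both groups would light up. That mRNA will also supply new polymerase and nucleoprotein, allowing cRNA to accumulate in empty-vector cells too. Uninfected wells control only for nonspecific binding.

Check whether you meant 5 µg/mL, a thousandfold higher. At that dose, starting before infection, I'd expect nearly blank empty-vector wells.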